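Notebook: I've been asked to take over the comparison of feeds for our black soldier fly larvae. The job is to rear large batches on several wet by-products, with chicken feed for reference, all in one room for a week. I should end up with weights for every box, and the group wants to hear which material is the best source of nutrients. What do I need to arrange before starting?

I need a probe and daily visits. One room doesn't mean one temperature: feed cores can be 20 °C or more apart midway, with little sign of it left at harvest. I'll use three boxes per feed, logging core, edge and air from the outset, along with sample weights and where the larvae gather. If the feeds' curves spread beyond the replicates', my result is the effect of feed plus the conditions it brings about.

I can't just blame heat if spent grain does badly. Its fibre might keep the box hot and, quite separately, be poor food.

Is cooling sure to sort that out? No. It's the first thing to try, but it is unproven and may change pH and microbial breakdown too. I'd run each feed cooled and uncooled at equal ration, moisture and density, verify that the cooled curves match, and count survivors. Improvement beyond box scatter would implicate overheating, and continued poor growth would mean heat isn't the full story.

I'll start with the daily log and give the group no nutrient ranking where the curves diverge.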